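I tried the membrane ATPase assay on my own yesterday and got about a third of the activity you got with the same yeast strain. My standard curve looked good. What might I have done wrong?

My first guess is the way the cells were handled before lysis, assuming you made your own membranes. A good standard curve only shows that the phosphate detection works. I'd check these in order:

1. The cells may have run short of glucose. Pma1 activity falls severalfold within minutes in water or buffer. Harvest in mid-log phase, give washed cells 2% glucose for 10 minutes at 30 °C, then freeze or lyse immediately.
2. The membranes may have been frozen. Storage at −20 °C can roughly halve Pma1 activity in crude membranes, even with glycerol, so assay on the day of preparation.
3. The protein estimate may be too high. DTT inflates BCA readings, so test buffer alone and remeasure by Bradford. Recheck the dilution factors and reaction time in your spreadsheet too.
4. The reaction conditions may be off. Check the pH after adding ATP, since unneutralised stocks are acidic, and use about 5 mM ATP with 5 to 10 mM magnesium, prewarmed to 30 °C.
5. The membranes may have warmed during lysis or settled before pipetting. Cool on ice between bead-beating bursts, include protease inhibitors, and mix before sampling.

The quickest test is to assay your membranes beside a known good prep, ideally fresh, with and without 100 µM vanadate, measuring protein in both together. If both are low, remake the assay reagents, unless storage could explain both. If only yours is low, make a fresh prep with the glucose step. If both are normal, the problem was in yesterday's run or calculation.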